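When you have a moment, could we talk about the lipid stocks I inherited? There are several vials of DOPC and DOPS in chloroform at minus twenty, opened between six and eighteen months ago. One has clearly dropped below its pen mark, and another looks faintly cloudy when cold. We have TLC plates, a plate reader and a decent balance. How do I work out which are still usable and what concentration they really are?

I'd check purity by TLC, then measure the survivors with a phosphate assay. Discard the cloudy vial if it stays hazy after warming, sealed, to room temperature, as that suggests water or degradation. The low vial has probably just concentrated, but its poor seal also admitted air.

- Run about 20 µg of each on silica in chloroform/methanol/water (65:25:4), ideally beside fresh lipid, and stain with iodine. Expect one spot. An extra spot below suggests lysolipid, and one near the front suggests fatty acid. Reject either, allowing for some normal DOPS tailing.
- For concentration, dry triplicate aliquots of about 50 nmol in phosphate-free glass tubes. Follow a Bartlett protocol, digesting in a fume hood alongside 0 to 100 nmol phosphate standards, and read near 820 nm. Both lipids have one phosphate per molecule.
- Weighing is simpler if your balance reads to 0.01 mg. Dry at least 5 mg in a tared glass vial under nitrogen, then under vacuum to constant weight, and redissolve in a known volume.

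TLC can miss early oxidation, so for sensitive permeability or mechanics work, replace anything opened over a year ago, DOPS first. Store the keepers at minus twenty under argon, in small glass vials with PTFE-lined caps. Record each vial's weight after use so that evaporation is easy to spot.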